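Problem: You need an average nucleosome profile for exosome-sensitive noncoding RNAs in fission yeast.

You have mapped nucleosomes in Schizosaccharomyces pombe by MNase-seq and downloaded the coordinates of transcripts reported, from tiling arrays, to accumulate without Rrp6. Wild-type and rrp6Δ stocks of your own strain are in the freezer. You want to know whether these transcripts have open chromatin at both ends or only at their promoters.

Solution: First establish which listed RNAs accumulate in your mutant. An old list can include ordinary stable transcripts, and even a minority with strong nucleosome depletion can put a dip in the average that true members lack.

1. Collect replicated, strand-specific RNA-seq from both stocks under your MNase-seq growth conditions. Scale coverage to ten million mapped reads and average the replicates.

2. Calculate (mutant + 1)/(wild type + 1) at every nucleotide. Confirm entries that stay at about twofold or above.

3. If possible, call transcripts afresh from this ratio with a hidden Markov model favouring long runs. Exclude snRNAs, snoRNAs, rRNAs and genotype artefacts. Merge nearby same-strand fragments, starting from a 450 bp gap. That value comes from budding yeast, so check it by RT-PCR. Discard calls under 100 nucleotides or in the lowest third of nonzero mutant coverage. Match the rest to the list by overlap of at least 25% of either length.

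4. Compare coverage and fold change between confirmed and unconfirmed entries. A well-covered RNA that does not rise is a doubtful member, although another nuclease might degrade it. A faint one remains undecided.

5. Plot the full, confirmed and unconfirmed sets separately in unscaled 500 bp windows around each end, alongside coding genes and stable noncoding RNAs. This is the decisive comparison.

6. Describe the class from the confirmed curve. Leave out features concentrated in unconfirmed entries. If a dip persists among confirmed entries, examine neighbouring genes and MNase bias.

7. Repeat with nearby cutoffs, check boundaries against independently mapped ends, and try a second strain if available. Scattered ends blur depletion, so report a flat curve as showing no well-defined depleted region.

Support for this approach is limited to averaged budding yeast profiles and establishes no mechanism. Your separated curves will show whether it matters in fission yeast.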